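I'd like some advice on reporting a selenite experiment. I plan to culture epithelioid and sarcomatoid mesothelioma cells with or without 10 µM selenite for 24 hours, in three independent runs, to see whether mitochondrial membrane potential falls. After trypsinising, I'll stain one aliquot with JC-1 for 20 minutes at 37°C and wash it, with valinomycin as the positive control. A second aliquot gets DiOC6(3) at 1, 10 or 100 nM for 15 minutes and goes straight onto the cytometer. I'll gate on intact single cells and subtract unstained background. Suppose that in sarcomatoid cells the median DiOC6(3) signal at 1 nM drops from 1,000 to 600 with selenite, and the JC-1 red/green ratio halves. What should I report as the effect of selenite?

The first thing I would consider is where the DiOC6(3) signal comes from. At higher concentrations the dye stains the endoplasmic reticulum and other membranes, and can self-quench in mitochondria. At 1 nM, though, accumulation is mainly potential-driven and mitochondrial, so you have chosen the right concentration to report. Any constant nonspecific staining would tend to shrink the apparent drop. To create it, selenite would have to remove other membrane staining equal to 40% of the whole signal, which is unlikely at this dose of dye.

Whole-cell uptake also depends on mitochondrial content and plasma membrane potential, and selenite-treated cells may shrink. These could contribute to the size of the fall. However, you are gating on intact cells, and the JC-1 ratio, which is less sensitive to cell size and mitochondrial mass, moves the same way. JC-1 is not wholly independent of dye loading, but provided valinomycin collapses its ratio as expected, mitochondrial depolarisation is much the likeliest explanation for the two results together.

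The remaining issue is scale. Neither readout is proportional to voltage. Uptake of a cationic dye depends roughly exponentially on potential, and JC-1 aggregation adds its own nonlinearity, so a 40% loss of fluorescence can reflect a much smaller percentage change in potential. This also means the two dyes need not agree numerically.

I would report that 10 µM selenite for 24 hours lowered mitochondrial membrane potential in intact sarcomatoid cells, as indicated by a 40% decrease in background-subtracted median DiOC6(3) fluorescence at 1 nM and a 50% decrease in the JC-1 red/green ratio. Keep those percentages attached to the fluorescence measurements, without converting them to millivolts or percentage loss of potential. Show the valinomycin control and the histograms, so that readers can see whether the whole population shifted or a subset depolarised strongly.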